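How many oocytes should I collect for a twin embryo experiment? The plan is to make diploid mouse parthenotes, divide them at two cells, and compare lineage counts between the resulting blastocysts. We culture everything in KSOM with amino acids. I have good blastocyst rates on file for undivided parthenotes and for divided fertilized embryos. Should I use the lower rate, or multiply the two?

Use neither calculation. Activation and splitting together can cause widespread failure in KSOM(aa) even when each is tolerated alone, so both estimates could be far too generous.

Make a commercial single-step human IVF medium your starting point. SAGE 1-Step is a reasonable choice, with G-TL, Global, CSC and GM501 as alternatives. Try at least two on about 25 split parthenotes apiece, sharing activation batches between them. Separate the cells within five hours of cleavage and grow them singly for 72 hours. Run your two familiar groups alongside. If only the split parthenotes fail, change medium before questioning your hands.

Record pairs giving two, one or no blastocysts. For N usable pairs, collect N/(a × s × q × r) oocytes. Here a is the fraction becoming diploid 2-cell embryos, s is pair survival after splitting, q is the fraction of pairs giving two blastocysts, and r is pair recovery through imaging. Use a lower confidence bound for q.

The failure is unexplained and known from one laboratory's homemade medium, so include your KSOM(aa) in the pilot if you want to check it.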